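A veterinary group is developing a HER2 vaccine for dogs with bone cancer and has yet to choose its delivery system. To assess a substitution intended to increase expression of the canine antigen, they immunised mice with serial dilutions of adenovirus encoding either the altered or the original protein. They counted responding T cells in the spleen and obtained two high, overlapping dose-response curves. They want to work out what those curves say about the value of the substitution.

Suppose the response depends on N × g(a), where N counts transduced cells, a is antigen per cell, and g plateaus as a rises. The substitution raises a, whereas dilution mainly lowers N. If adenovirus puts both antigens on the plateau, their curves coincide at every dose. Revealing an advantage then requires lowering a. This model is unproven, so test the tie before discarding the variant. Prime and boost with about 1.5 µg of each mRNA in lipid nanoparticles, aiming for measurable responses below adenoviral levels. Estimate the variant-to-original ratio with its confidence interval, and confirm any gain in dogs.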